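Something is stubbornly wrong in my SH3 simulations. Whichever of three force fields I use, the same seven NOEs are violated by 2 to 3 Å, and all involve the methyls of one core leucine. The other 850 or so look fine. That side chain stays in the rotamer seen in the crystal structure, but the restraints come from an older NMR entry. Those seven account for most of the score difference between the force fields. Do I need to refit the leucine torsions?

No, I'd first suspect swapped stereospecific assignments of that leucine's methyls. They are about 2.5 Å apart, which matches your violations.

Exchange the CD1 and CD2 methyl labels in the restraints and reanalyze your existing trajectories, pooling any replicates before calculating violations. If the seven vanish without new violations, the assignment or atom name conversion is almost certainly responsible. Unless the stereo assignment was measured, treat them as ambiguous, with r⁻⁶ summation over all six protons. Apply any correction to all three force fields and report both sets of scores.

If they persist, you may be missing a solution rotamer, since core flips can be slow. Compare χ1 and χ2 with the NMR models, start a few 100 to 200 ns runs from the alternative, and test whether a mixture fits.

Meanwhile, compare the force fields without those seven. They may be effectively tied, and any lead on this SH3 could reverse on another protein.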